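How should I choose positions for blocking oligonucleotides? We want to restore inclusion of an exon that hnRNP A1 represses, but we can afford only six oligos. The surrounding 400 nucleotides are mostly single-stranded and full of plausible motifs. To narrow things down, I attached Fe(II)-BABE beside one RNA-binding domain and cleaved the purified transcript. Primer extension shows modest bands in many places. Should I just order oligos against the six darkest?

Most people would rank those bands, perhaps after repeating the reaction with even cleaner reagents to avoid quenching radicals. However, a permissive binder visits many weak sites on naked RNA and cuts there too, so you could spend your oligos on incidental contacts.

Remap in dilute nuclear extract first. Its proteins probably occupy the weak sites, and this can make the preferred contacts clearer despite some scavenging. The evidence is narrow and qualitative, so treat these amounts as provisional.

1. Heat the transcript briefly at 95°C and snap cool it. Prepare reactions of about 33 µL containing 0.1 µM RNA, 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
2. Supply 9% (v/v) splicing-competent nuclear extract with 1 mM ATP and 20 mM creatine phosphate, although the need for those two supplements is untested. Avoid reticulocyte lysate, whose catalase destroys peroxide.
3. Try both 0.9 and 1.2 µM conjugate. These doses suit a dissociation constant around 10 nM, and what saturates pure RNA may be inadequate here.
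4. Allow 30–45 minutes at 30°C, followed by 5–10 minutes of chilling.
5. Cleave on ice for 10 minutes with 5 mM fresh ascorbic acid and 0.025% H₂O₂.
6. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA and extend your primer.
7. Normalize to invariant background bands and divide by a control containing mock-conjugated cysteine-free protein in the same extract. Ratios of 2 or more are strong, while those of 1.2–2 are weak and need repeating.

Titrate the conjugate with and without extract, and design from the condition with the highest repeatable ratios. If strong cuts stay scarce, A1 may be binding in several registers, so try a fragment with fewer sites. Before ordering, confirm that your variant still represses and that mutating its binding surface or the RNA site removes the cuts. Then test each oligo in a splicing assay, since even a strong contact can be dispensable.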